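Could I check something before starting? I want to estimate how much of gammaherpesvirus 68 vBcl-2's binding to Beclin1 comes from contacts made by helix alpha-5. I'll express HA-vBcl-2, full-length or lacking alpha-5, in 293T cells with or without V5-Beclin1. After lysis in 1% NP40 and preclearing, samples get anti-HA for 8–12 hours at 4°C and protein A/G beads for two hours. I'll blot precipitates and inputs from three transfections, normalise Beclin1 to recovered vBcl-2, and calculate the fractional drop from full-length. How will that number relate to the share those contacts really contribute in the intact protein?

Let me think about where alpha-5 sits. vBcl-2 has the usual Bcl-2 fold, in which a largely hydrophobic alpha-5 runs through the centre and the other helices pack around it. Beclin1's BH3 helix lies in a surface groove built from several of those helices. Alpha-5 contributes to the floor of that groove, and the conserved BH1 arginine near its start pairs with a Beclin1 aspartate, so it does make real contacts.

For your subtraction to work, though, the deletion must remove those contacts while leaving the others in position. That might be plausible for a peripheral helix or a flexible tail. Here you would be removing the core, so the protein will almost certainly misfold and lose the contacts made by the rest of the groove too.

Would the normalisation rescue it? Dividing by recovered vBcl-2 corrects for lower expression or solubility, but anti-HA captures the tag whether or not the protein is folded. You could have a good HA band with no functional groove behind it. I would expect Beclin1 to fall to around background in all three transfections, whether alpha-5's own contacts supply a modest share of binding or most of it. Any remaining signal could just be sticking to misfolded protein.

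To examine the contacts, I would keep the helix and substitute its groove-facing residues individually, choosing them from the complex structure. Check that the purified variants remain folded by circular dichroism and thermal melting, then measure their affinity for the Beclin1 BH3 peptide. That gives changes in binding energy, which an overnight, washed immunoprecipitation cannot supply, although even these will not add up to exact shares.

Your fractional drop will probably be close to 100% and overstate the contribution of alpha-5's contacts. It will mainly reflect loss of the fold, and you cannot recover the real share from it.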